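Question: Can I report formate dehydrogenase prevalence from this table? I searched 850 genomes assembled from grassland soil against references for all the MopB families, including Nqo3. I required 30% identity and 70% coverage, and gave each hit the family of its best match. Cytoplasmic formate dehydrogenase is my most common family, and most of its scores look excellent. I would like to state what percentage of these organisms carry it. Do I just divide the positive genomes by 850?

Best answer: Counting best matches is the usual approach, but it lets the complex I subunit Nqo3/NuoG into your enzyme total, even with Nqo3 among the references. NuoG has the same fold and similar iron-sulfur domains, and its missing metal ligand hardly changes the score. Complex I is common in soil aerobes, so the error could be substantial.

You need to inspect that ligand in every hit, including the excellent ones.

1. Search the nucleotide sequences and translate the whole genes, preserving selenocysteine codons that annotation may have read as stops.
2. Align all candidates with characterized formate dehydrogenases and NuoG proteins. Find the column matching selenocysteine 140 of E. coli FdhF, which is separate from the iron-sulfur cysteines.
3. Keep sequences with cysteine or selenocysteine there. Exclude well-aligned sequences with neither, and call fragments or ambiguous alignments unresolved.
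4. Check against a tree and gene neighbors. Adjacent complex I genes indicate NuoG.

Now divide the genomes with a retained sequence by 850, with and without unresolved candidates. Report the fraction of hits excluded and rank your families again. The ligand alone does not prove activity.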